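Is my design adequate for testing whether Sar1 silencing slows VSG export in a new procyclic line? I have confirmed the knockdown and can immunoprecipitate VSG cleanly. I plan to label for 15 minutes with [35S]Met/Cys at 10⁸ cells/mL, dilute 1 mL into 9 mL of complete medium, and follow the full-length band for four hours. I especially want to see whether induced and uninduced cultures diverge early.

Dilution is the standard chase, but some such lines keep incorporating label for up to 30 minutes afterward, masking VSG loss and making export look slow. Put cycloheximide in the warm chase medium for both cultures, and chill time zero immediately after mixing.

Only a few lines are known to behave this way, so first test 0, 5, 10, 20 and 30 minutes with and without the drug, trying 10–100 µg/mL. Use the lowest dose that keeps full-length plus released VSG constant. If that total stays flat unaided, omit cycloheximide, which could itself alter trafficking.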